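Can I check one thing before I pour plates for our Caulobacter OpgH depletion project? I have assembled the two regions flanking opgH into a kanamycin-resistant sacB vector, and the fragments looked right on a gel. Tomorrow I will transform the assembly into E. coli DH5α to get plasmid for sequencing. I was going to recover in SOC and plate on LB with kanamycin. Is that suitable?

Yes, go ahead. Recovery becomes a problem when you construct Caulobacter cells with altered OpgH expression in low-osmolarity PYE, so that stage calls for M2G with inducer. Tomorrow's host is E. coli, and the plasmid carries only flanking DNA, leaving the host's glucan synthesis intact.

Recover in SOC for an hour at 37°C, then plate on LB with 50 µg/mL kanamycin. Leave out sucrose, which selects against sacB. No inducer is needed. Pick a few colonies the next day, prepare plasmid, and sequence both arms.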